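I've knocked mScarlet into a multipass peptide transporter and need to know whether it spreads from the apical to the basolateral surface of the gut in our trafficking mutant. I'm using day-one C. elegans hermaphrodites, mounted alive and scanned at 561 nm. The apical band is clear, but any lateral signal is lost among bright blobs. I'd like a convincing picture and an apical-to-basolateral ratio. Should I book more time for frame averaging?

Averaging reduces noise, but the blobs are real light from gut granules and will remain. A short scald nearly eliminates that autofluorescence, and a multipass protein tagged with mScarlet is likely to stay visible and in position.

Collect both genotypes in levamisole-free S medium, draw off the liquid, and pipette on about 1 ml of water at 95°C. Cool promptly and resuspend in S medium. Find the minimum time that darkens the granules, between a few seconds and a minute.

The evidence so far is mainly visual, so run your own controls. At one set of settings, image tagged and untagged siblings both alive and fixed. The untagged gut should go almost dark, and granule-free stretches of tagged membrane should look unchanged.

Be cautious with the ratio. Heating turns the flattened lumen into a tube, and polarity ratios haven't been validated afterward. Use matched optical sections and confirm against live animals. Any peripheral membrane, cytosolic, mitochondrial or nuclear interior co-marker should be imaged live, since heat dims or scrambles these.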